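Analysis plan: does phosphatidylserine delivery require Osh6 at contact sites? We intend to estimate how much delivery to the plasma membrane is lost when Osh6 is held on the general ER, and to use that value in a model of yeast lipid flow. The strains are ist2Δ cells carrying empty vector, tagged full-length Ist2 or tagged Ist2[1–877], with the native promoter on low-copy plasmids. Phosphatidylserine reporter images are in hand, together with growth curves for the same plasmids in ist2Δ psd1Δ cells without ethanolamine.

Taking the difference between full-length Ist2 and Ist2[1–877] as the cost of relocation could build a false dependence on contact sites into the model. The truncation frees one end of a long disordered linker and tends to mislocalize and apparently aggregate, so poor delivery may reflect missing functional Ist2. A substitute plasma membrane anchor rescues the protein but reinstates tethering.

We will therefore postpone the estimate and image the truncation beside full-length Ist2 and an ER marker. Aggregation is inferred only from microscopy, and results vary between labs, so our own strains need checking. Recurrent puncta or weak signal will disqualify it, however dim the transformant.

We will also pilot grafts of residues 704–761 onto ER residents, with 23 or 40 spacer residues on the ER side. These are untested. A construct qualifies only if it shows general ER signal, including a nuclear ring, and recruits Osh6 above its binding-site mutant. Reporter and growth measurements from qualifying constructs will inform the model. If none qualifies, we will report the effect of relocation as undetermined.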